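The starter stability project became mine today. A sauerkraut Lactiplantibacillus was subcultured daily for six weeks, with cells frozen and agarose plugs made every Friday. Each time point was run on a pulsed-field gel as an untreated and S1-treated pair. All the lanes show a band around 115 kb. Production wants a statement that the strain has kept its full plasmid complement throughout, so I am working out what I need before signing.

To say nothing was lost, I must know how many plasmids there were at the start, and this band gives only a minimum. A large circle can sit in the untreated well and, once linearized, run with another plasmid of its size. Such a circle could have vanished in week three without changing any band position. I will establish the count in the founder first.

1. I will compare equally loaded pairs. Extra brightness or width after S1 would hint at overlap, though copy number and loading also affect intensity.

2. I will sequence the founder and chase every contig that joins neither the chromosome nor a known plasmid, particularly any with replication genes. Deep coverage will not do that for me.

3. For each possible circle, I will run PCR outward from the contig ends and sequence the junction.

4. The blot matters most. I need one unique probe per replicon, checked for cross-hybridization, on both lanes with their wells. A retained circle will appear in the well without S1 and in the band with it. A migrating plasmid will appear in the band both times. A blank result with a borrowed replication probe could simply mean a divergent replicon.

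5. Since some circles band untreated, I will test topology with a single cutter whose site is far from any putative end. One full-length product indicates a circle. Two shorter products indicate a linear molecule, although my probe may see just one. An enzyme that cuts the chromosome but spares a retained circle should leave that signal in the well.

6. I will match every replicon to the gel, remembering that linear plasmids can assemble short. Unequal contig lengths will not rule out a shared band.

Then I can follow each validated replicon through the weekly samples with its own probe. Today I can only sign for at least one plasmid of about 115 kb at every time point.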